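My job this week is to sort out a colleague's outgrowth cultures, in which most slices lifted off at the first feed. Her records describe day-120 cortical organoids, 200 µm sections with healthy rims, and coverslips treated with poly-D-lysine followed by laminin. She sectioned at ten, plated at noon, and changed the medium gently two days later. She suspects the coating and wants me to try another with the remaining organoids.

Before ordering anything, I want to know how long those slices spent afloat. Mature organoid slices held in suspension for days can fail to stick to properly coated glass. Had hers been stored that way, I would first switch to cutting on the day of plating. But ten until noon is two hours, comfortably inside the recommended 1–3 hours. Storage cannot explain these losses, and her suspicion is reasonable, especially as laminin without another matrix protein needs piloting.

I will test the surface as she asked. All coverslips will receive 0.1 mg/mL poly-D-lysine overnight before I rinse and dry them. One set then gets her laminin, another gets Matrigel, and a third gets equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV. Each coating stays on for one hour at 37°C, followed by a saline rinse.

Keeping her timetable, I will spread slices from each organoid across the three sets. I will choose whichever surface best retains them at the two-day feed and supports outgrowth by about day four.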